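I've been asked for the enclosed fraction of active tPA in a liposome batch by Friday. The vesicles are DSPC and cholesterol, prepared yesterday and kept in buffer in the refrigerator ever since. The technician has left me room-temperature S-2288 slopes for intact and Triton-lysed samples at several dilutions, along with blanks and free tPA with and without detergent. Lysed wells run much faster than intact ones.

First I'll correct the lysed rate for detergent, since any effect of Triton on tPA feeds straight into the answer. After subtracting blanks and choosing dilutions in the proportional range, I'll divide the lysed slope by the ratio of free tPA activity with Triton to that without.

Can I treat the intact rate as external enzyme? That can fail in freeze-dried echogenic liposomes, where enclosed tPA may still cleave small peptides and get counted as outside. There I would measure the activity that survives excess PAI-1 but vanishes with detergent plus PAI-1. Even for those preparations, experience varies between labs and each needs checking.

These vesicles, though, have stayed in buffer since they were made. A DSPC and cholesterol bilayer that has never been frozen or dried is a good barrier to a charged peptide, which fits the large rise on lysis. I'll check that the rise remains after correction.

The ordinary calculation applies, with no inhibitor needed. I'll report 100 × (1 − intact rate/corrected lysed rate) as the enclosed percentage.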